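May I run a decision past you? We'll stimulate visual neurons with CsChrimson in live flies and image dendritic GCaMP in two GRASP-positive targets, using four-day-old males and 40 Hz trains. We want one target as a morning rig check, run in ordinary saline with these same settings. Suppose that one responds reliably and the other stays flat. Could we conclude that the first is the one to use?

A flat trace from a cell inside an active circuit is ambiguous, since inhibition can cancel excitation that really arrives. That produces an error when silence is taken to mean a nonfunctional connection, and anyone making that claim should first retest in picrotoxin and CGP54626.

Your second target may well be masked in this way. However, you are choosing a cell that gives a dependable signal in ordinary saline, and you are comparing the candidates under exactly that condition. A suppressed target and an unconnected one would be equally useless for the job, so no result with blockers could change your choice.

Go ahead without them. Pick the reliable responder, note its usual range of ΔF/F, and use that range for your morning check.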